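Enzyme sequencing is meant to reveal which sugars end a chain, by showing which enzymes shorten it. In zebrafish eggs, however, a galactose attached to another galactose resists a standard galactose-removing enzyme. The chain stays intact, and its terminal galactose is scored as missing.

A method for mapping RNA cuts has a related gap, because it captures only ends bearing one phosphate. In a Bacillus mutant, cuts that leave a hydroxyl become visible after trimming, two nucleotides from their origin. Both methods overlook variants that lack the feature they recognise.

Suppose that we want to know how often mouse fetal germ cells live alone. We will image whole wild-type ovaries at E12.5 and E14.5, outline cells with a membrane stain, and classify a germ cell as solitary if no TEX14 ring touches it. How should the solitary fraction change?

Here too, failure to recognise something is taken as its absence. TEX14 staining corresponds to the enzyme, and a young bridge to the RNA end that appears only after processing. Expect an inflated solitary fraction at E12.5, followed by a fall that falsely suggests cells joining up.

TEX14 accumulates after bridges form, reaching about half of them at E12.5 and about 90% at E14.5. Find bridges with RacGAP instead, keeping TEX14 hidden and confirming in three dimensions that each ring joins two germ cells. Classify cells by those rings, and then score TEX14 separately as bridge maturity.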